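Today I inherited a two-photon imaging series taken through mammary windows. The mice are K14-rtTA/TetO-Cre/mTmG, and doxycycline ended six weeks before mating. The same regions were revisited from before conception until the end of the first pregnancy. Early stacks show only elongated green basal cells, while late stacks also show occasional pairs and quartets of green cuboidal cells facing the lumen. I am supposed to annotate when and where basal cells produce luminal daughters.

A quick annotation would record each new green cluster as a basal cell's offspring, when it probably marks a luminal cell that has just recombined. This driver can leak during pregnancy with no doxycycline present. Revisiting a field tells me when GFP appeared, but either origin would give me a red luminal layer followed by green cells.

I need never-induced females with all three transgenes, fitted with windows and imaged on matching days of a first pregnancy. The leak has only been described qualitatively, so I can't borrow a rate. Keeping depth and detection settings equal, I'll record luminal clones per epithelial volume, cells per clone and the labeled luminal fraction. Then I'll subtract the control mean from the induced mean. Each mouse counts once, however many fields I follow.

I'll also search above and below each cluster for green basal cells. Finding none favors a luminal origin, whereas finding some says little if most are labeled.

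Even an excess could come from luminal cells labeled during the pulse and overlooked. For now, my annotation will read "probable doxycycline-independent recombination."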